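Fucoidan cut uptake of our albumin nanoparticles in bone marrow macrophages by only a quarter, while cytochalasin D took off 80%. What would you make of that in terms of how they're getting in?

They're probably entering mainly by macropinocytosis or phagocytosis, with a modest contribution from fucoidan-sensitive scavenger receptors. The two effects aren't additive, because scavenger receptor uptake can also need actin. For well-dispersed particles under about 200 nm I'd favour macropinocytosis, which is very active in macrophages grown in M-CSF.

Cytochalasin D can't distinguish those routes and can also impair clathrin uptake, so I'd check the following:

- Test macropinocytosis with 25 to 50 µM EIPA, added 30 minutes ahead and kept in, using 70 kDa dextran as a positive control. A similar fall in both, plus colocalisation in untreated cells, would support it.
- Measure size by DLS after incubation in your uptake medium. Aggregates approaching 0.5 µm favour phagocytosis, and lower uptake without serum would suggest opsonins are involved.
- Confirm that your fucoidan dose blocks acetylated LDL uptake, since an incomplete block would make a quarter an underestimate.

Use a 30 to 60 minute pulse and include a 4 °C control, as the remaining 20% may be largely surface binding. If EIPA does little and the particles stay small, try blocking CD36, which recognises modified albumin. For now, I'd describe uptake as largely actin-dependent and partly fucoidan-sensitive.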